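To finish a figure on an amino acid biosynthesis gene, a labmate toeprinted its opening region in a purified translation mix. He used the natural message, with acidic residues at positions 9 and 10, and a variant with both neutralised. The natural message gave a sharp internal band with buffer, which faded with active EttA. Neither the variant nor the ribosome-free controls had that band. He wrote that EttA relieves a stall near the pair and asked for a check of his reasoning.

A toeprint forms only where a ribosome stays on the message long enough to block reverse transcriptase. Early acidic residues can destabilise ribosomes, so some EttA sites show nothing in the buffer lane, probably because the ribosomes have left. Such cases need ATPase-deficient EttA-EQ2, run beside buffer and active EttA on both templates, to catch ribosomes at the motif even though it also holds some at the start codon.

His buffer lane already has the band. The complex is stable enough to see, so a trapping mutant is unnecessary and his comparison is the right one. He can finish in the ordinary way.

1. Compare the two messages under the same treatment. The band's absence from the variant in buffer ties it to the acidic pair.
2. Keep the ribosome-free lanes in the figure. They show that the RNA alone does not stop the enzyme at this point.
3. Mark initiation on each message with retapamulin or thiostrepton, if he has not already done so. This identifies the start signal and confirms that the variant loads ribosomes.
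4. Read the internal stop against a sequencing ladder, and count about 15–16 nucleotides upstream to find the P-site codon.
5. Show the buffer and active EttA lanes side by side at comparable loading. Loss of a motif-specific band with the factor indicates a stable stall that is rescued.
6. Change residues 9 and 10 separately in a reporter, and measure expression with and without EttA. The P site may lie on an acidic codon or its neighbour, so the gel alone cannot say which residue is responsible.

His sentence can stand as written. It places a rescued stall near the pair, which is what these lanes support, and he need not delay the figure to purify another protein.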